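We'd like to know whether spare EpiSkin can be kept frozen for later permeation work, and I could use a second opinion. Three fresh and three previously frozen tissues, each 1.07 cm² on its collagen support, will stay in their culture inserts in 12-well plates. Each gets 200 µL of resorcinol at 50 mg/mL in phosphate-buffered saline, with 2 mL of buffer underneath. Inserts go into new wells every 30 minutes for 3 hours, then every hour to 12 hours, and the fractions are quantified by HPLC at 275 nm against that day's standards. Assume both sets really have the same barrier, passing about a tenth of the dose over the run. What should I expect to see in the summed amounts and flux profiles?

If I follow the resorcinol, it starts as a fully dissolved 10 mg dose, partitions into the stratum corneum, crosses the collagen and waits at most an hour before the insert moves on. Could it disappear along the way? It is very water-soluble, barely volatile, little attracted to plastic and slow to oxidise near neutral pH. Even a 10% error would require losing about 100 µg, which is implausible with covered plates and prompt analysis. Each well reaches only roughly 20–50 µg/mL, easily measured and about a thousandth of the donor concentration, so sink conditions hold.

The cells have a harder time, since about 0.45 M resorcinol for twelve hours may well injure them. However, the barrier lies mainly in the already dead stratum corneum, and your assumed tenth of the dose includes any such effect. I would simply avoid reading matching permeation as evidence of preserved viability or metabolism.

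I expect both sets to sum to about 1 mg per tissue, or 0.93 mg/cm², over the fifteen fractions. The cumulative curves should overlap within tissue scatter, becoming nearly linear after an initial lag. Flux should average about 78 µg/cm² per hour, rising to a broad plateau somewhat above that and perhaps easing as the donor loses a tenth of its content. The amount per fraction will roughly double when collection becomes hourly, but the flux will not. That result would support using frozen tissue for resorcinol permeation under these conditions.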